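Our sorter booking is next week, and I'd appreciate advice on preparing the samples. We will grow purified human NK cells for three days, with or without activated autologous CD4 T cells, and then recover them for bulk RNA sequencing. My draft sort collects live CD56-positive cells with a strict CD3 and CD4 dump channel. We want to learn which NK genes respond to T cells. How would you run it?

The signals your sorter sees reflect both a cell's lineage and its recent encounters. NK cells can take CD3 from activated T cells, and most may be CD4-dim by day three. Your dump channel would send real NK cells to waste, probably including strong responders. Sort on a dye applied before mixing instead.

Verify starting purity, since labelled T cells would contaminate the RNA. Load the NK cells with 5 µM CFSE for 10–15 minutes at room temperature, quench, wash, and split between conditions. Keep unlabelled NK cells as a dye control.

Dissociate with EDTA and pipetting. Stain for viability, CD56, CD3 and CD4 in separate channels, avoiding FITC. Collect live CFSE-positive singlets, including CD3-positive and CD4-dim cells, and confirm CD56. Reject wide, CD4-bright events as likely conjugates. Check that the dye remains distinct and that unlabelled T cells alone barely enter the gate.

Evidence comes from few donors, and an expression bias is only inferred. Record what fraction the dump would have removed for each donor, and compare CD69 in retained and excluded cells beforehand.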